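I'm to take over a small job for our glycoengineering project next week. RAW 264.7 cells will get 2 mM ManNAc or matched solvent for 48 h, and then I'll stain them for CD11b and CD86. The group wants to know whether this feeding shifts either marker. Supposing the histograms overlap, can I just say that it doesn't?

Calling this result confounded would be a hasty mistake. The activation I associate with sugar labeling comes with Ac4ManNAda, at 400 µM for 48 h, and it complicates claims about cyclodextrin-mediated capture. My cells get plain ManNAc, which carries no adamantane and doesn't raise these markers.

Solvent-treated cells are therefore the right reference. I'll gate live single cells, confirm that the staining works, and compare median fluorescence across independent cultures. If the groups match, I'll report no detectable change in either marker.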